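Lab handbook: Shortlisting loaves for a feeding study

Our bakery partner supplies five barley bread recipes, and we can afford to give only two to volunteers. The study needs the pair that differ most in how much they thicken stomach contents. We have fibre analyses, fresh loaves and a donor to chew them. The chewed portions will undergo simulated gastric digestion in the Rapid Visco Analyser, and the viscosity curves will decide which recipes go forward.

Chewed bread enters the cup as a cohesive lump in thin liquid, and it needs something stationary to break against. A smooth wall lets the paddle carry it around unmixed, so the curves may misrepresent the digests and select the wrong loaves.

1. Attach three plastic baffles, each 1 × 1 × 50 mm, vertically to the inner wall, 120° apart. This is the essential step, narrowing the minimum clearance from 1.9 mm to about 1 mm. Keep the standard paddle, since trimming reopens the gap.
2. Confirm free rotation and test the attachment in warm acid, because it must last the whole run.
3. Discard the donor's first three boluses so that chewing and salivation settle.
4. Measure each bread's bolus dry matter, because moisture varies. Weigh out 3.1 g divided by the dry matter fraction.
5. Add water to 25% solids, then dilute 1:1 with gastric fluid containing pepsin and enough acid for pH 3. Every cup now holds about 25 ml at 12.5% solids.
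6. Run a pilot and look for a lump riding on the paddle, which a smooth curve cannot exclude. Adjust baffles or speed if needed, then fix both, as these settings are not proven optima.
7. Stir at 120 rpm and 37 °C for 120 minutes, logging every second from the start. Randomise triplicates to guard against drift.
8. Keep the unsmoothed trace. Spikes probably mark fragments above about 2 mm catching at a baffle, so their disappearance suggests relative breakdown speed.
9. Neutralise with bicarbonate and wet-sieve that day, from about 3 mm to 0.25 mm, to verify breakdown independently.
10. Shortlist the loaves with the highest and lowest final baseline viscosity. Values are comparative because baffles change the calibrated geometry. Neither viscosity nor breakdown time alone predicts glucose release.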